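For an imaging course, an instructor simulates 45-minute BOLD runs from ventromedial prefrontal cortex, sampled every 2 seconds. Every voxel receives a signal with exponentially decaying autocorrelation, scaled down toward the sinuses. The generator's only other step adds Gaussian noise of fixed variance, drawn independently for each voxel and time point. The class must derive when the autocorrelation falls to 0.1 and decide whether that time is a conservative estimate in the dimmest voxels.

A hasty answer of τ·ln(10), where τ is the signal's time constant, would overlook how noise dilutes correlation.

Write a voxel's series as x(t) = g·s(t) + n(t), where g is the scaling, s has unit variance and n has variance σ². The total variance is g² + σ². Independent draws contribute no covariance at positive lags, so the autocovariance there is g²·exp(−t/τ). Dividing gives A(t) = a·exp(−t/τ), with a = g²/(g² + σ²).

Setting A(t) = 0.1 yields t = τ·ln(10a), provided a exceeds 0.1. Dimmer voxels have smaller a and therefore cross earlier.

Real, smoothed 3T scans can show the reverse, possibly because motion, breathing and drift add slow noise near the sinuses. Support for that effect is mixed, so with real scans one checks by plotting decay against temporal signal-to-noise ratio. This generator draws fresh noise at every sample, leaving no slow artifact to correct. The class can fit the curves as usual and, apart from sampling error, read the dim voxels' crossing times as conservative.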